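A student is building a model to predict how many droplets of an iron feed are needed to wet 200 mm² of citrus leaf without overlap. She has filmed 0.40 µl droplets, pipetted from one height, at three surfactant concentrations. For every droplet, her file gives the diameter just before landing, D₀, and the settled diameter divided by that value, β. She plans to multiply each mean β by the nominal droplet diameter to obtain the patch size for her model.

**Question 1. Why might her plan overestimate the number of droplets needed?**

Surfactant droplets can leave a pipette with air inside, more often at high concentration. Air raises D₀ and so lowers β for the same patch. Multiplying by the nominal diameter carries that error into the model. If droplets were half air, she would predict roughly 60% too many.

**Question 2. How should she calculate the number?**

She should recover each patch from that droplet's own measurements, using A = π(βD₀)²/4 for a roughly circular footprint. She then averages A in mm² at each concentration and divides 200 by the mean. If the model requires a dimensionless input, she should use √(4A/π)/Dₗ, with Dₗ = (6V/π)^(1/3) = 0.914 mm.

**Question 3. What should she verify before relying on the prediction?**

Bubbles are documented only qualitatively and in a narrow setting, so she should examine her frames and compare D₀ with 0.914 mm. She should recalculate with bubble-free droplets, because bursting can spread liquid farther. Predictions for a real sprayer need separate testing.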